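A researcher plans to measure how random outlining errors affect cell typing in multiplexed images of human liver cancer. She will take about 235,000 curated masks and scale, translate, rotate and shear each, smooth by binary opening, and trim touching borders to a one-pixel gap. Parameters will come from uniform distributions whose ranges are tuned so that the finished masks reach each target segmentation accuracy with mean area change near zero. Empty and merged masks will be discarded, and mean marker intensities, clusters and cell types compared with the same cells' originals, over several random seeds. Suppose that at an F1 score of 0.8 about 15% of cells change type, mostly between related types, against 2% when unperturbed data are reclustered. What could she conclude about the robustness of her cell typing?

A segmentation mask determines which pixels are averaged into a cell's marker profile. Moving its outline drops some of the cell's own signal and admits background or signal from neighbours. Large differences between lineages usually survive this, while related types separated by modest intensity differences cross cluster boundaries more easily.

Opening and border trimming both remove pixels, which raises the possibility that the experiment measures shrinkage along with random error. However, she tunes the ranges so that mean area change is near zero in the finished masks, after those steps have acted. Individual cells still grow or shrink, as intended, but there is no appreciable overall size bias to explain the result. Comparing each retained cell with its own original also keeps discarded masks from being counted as type changes.

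She can therefore conclude that her typing is fairly robust for broad lineages but sensitive to outlining errors for finer distinctions. At an F1 score of 0.8, about 85% of retained cells keep their type. The 15% that change exceed the 2% reclustering baseline by about 13 percentage points, so most switches are attributable to the altered outlines. With about 235,000 cells and agreement across seeds, sampling noise would be negligible. For random outline errors of this size in her tissue and panel, broad assignments are largely dependable, while distinctions between closely related types need more accurate segmentation.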